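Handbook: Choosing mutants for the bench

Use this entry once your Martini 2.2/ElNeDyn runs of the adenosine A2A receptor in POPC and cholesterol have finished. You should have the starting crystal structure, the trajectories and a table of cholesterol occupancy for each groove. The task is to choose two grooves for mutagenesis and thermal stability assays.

1. Before ranking grooves, compare each bulky lining residue's tip-to-core distance with the bead-mapped crystal structure. The network holds only backbone beads, so side chains can swing into lipid and alter binding despite stable RMSD and agreeing replicas.
2. Check persistent flips against experimental structures and atomistic runs, because some movement is real.
3. Rerun from the correct orientation, holding only artificially flipped residues with internal distance restraints throughout equilibration and production. Released residues can flip again.
4. Confirm the orientations, then choose mutants from the new occupancies, since the ranking may change.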